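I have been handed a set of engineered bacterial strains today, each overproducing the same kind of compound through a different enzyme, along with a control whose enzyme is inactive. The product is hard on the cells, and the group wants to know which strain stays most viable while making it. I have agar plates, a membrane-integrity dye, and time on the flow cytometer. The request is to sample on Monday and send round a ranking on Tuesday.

What would Tuesday's number mean? It would be the final colony count multiplied by the share visible so far. Cells stressed by their product can go on forming colonies for about five days, and even similar strains differ in that delay. My slowest strain could be much the most viable, or it could be slow and barely culturable. One early count cannot tell me which, and replicates would all share the error. The ranking has to wait until every count has levelled off.

Here is what I will do.

1. I will plate independent cultures of each strain and the control on nonselective agar. I will keep several dilutions, because a nearly empty plate may become the useful one, and hold blank plates alongside to reveal contamination.
2. After a night at 37°C, I will dot each colony on the plate base and record a provisional count.
3. I will bag the plates against drying, leave them at room temperature, and mark newcomers daily for at least five days.
4. I will stop only when every strain has gone two days running without a new colony. This is the step that decides whether the ranking is trustworthy.
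5. From plates ending with roughly 30–300 colonies, I will calculate CFU/mL = colonies / (mL plated × dilution as a fraction).
6. I will divide by Monday's total cells/mL from the cytometer to get the culturable fraction. The control should come close to one.

I will report time to plateau separately, along with the dye result, since a cell with an intact membrane may still never form a colony.

The five-day figure rests on thin evidence, so my own daily counts must set the endpoint for each construct and culture age. Dividing overnight counts by final counts will show whether an early comparison would have been fair, which requires similar ratios across strains.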